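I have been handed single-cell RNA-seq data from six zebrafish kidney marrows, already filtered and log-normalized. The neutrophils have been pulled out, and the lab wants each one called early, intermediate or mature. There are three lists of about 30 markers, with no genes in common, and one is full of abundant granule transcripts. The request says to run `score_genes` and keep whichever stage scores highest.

Those granule transcripts worry me. Scanpy draws controls from 25 expression bins, and the top bin is so wide that its highest genes score too high and the rest too low. Each list inherits its own offset, shared genes or not, which could sweep neighboring stages into one label. I will start with Adjusted Neighborhood Scoring instead.

I need to pool the neutrophils from all six fish, sort genes by mean expression, and drop markers in the top 50, which cannot be matched. For each list, I will remove its genes from the ranking and average the gene means over every window of 100 consecutive genes. Each marker's controls are the window whose average is nearest its own mean. A cell's score is marker expression minus mean control expression, averaged over markers, and the highest score gives its stage.

Afterward I should confirm that each score averages near zero and that none wins in every independently defined cluster. Since maturation is gradual, I will keep the continuous scores too.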